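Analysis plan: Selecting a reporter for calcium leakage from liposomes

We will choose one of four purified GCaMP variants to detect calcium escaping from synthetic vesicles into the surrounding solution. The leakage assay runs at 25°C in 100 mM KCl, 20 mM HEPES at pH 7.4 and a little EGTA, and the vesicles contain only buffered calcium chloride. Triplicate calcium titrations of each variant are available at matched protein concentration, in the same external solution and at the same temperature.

The standard analysis ranks variants by their fluorescence change in simple buffer, which can mislead when the sensors are destined for cells. Millimolar magnesium can raise the calcium-free signal severalfold while sparing the saturated signal, to an extent that one mutation can greatly alter. Our reporter, however, will work in a defined solution without magnesium, and it was titrated in that same solution. The existing curves therefore describe its working conditions, and we will use them directly.

After subtracting blanks, we will calculate R = Fsaturated/Fcalcium-free and fit Kd and the Hill coefficient n for each replicate. At the assay's starting free calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), giving a maximum ΔF/F₀ of R/[1 + (R − 1)θ] − 1. We will report the mean and spread for each variant.

We will select the variant with the largest predicted response, provided that it is bright enough for our reader and remains below saturation over the expected leakage range. Vesicles treated with ionomycin will serve as the positive control.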